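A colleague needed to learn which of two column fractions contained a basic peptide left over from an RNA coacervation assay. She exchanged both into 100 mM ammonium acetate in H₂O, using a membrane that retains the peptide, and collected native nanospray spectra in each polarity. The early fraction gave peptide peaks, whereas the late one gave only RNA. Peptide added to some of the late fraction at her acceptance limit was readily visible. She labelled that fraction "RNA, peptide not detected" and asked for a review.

Her reading is sound. Seeing RNA without peptide deserves special suspicion when negative ions are generated from a solution containing D₂O. That solvent can selectively remove peptide signals, apparently by promoting sodium adducts. Her fractions were in ammonium acetate made with H₂O, so the issue does not arise. Comparing isotopic solvents or attempting a signal rescue would add nothing.

The fraction can be signed off by the normal procedure.

1. Calculate where the peptide should appear. For neutral mass M and charge magnitude z, positive ions fall at (M + 1.007z)/z and negative ions at (M − 1.007z)/z. The early fraction provides a convenient reference.
2. Inspect those positions in the late fraction's raw spectra. Deconvolution software can discard weak peaks, so the processed mass list is not enough.
3. Assign the RNA from at least two charge states, and check for an additional species heavier by one peptide mass. Native conditions can preserve a complex even when little free peptide remains.
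4. Overlay the spiked and unspiked spectra, acquired with the same settings. This carries the most weight, because it demonstrates that an unacceptable amount of peptide would be visible in the presence of this RNA and buffer.
5. File the spectra with the solvent, emitter size, source settings and spike concentration. State the result as not detected at that level, since no spectrum proves complete absence.
6. Determine the RNA yield by ultraviolet absorbance. Peak heights depend on how readily each species ionises and should not be treated as concentrations.

She has already collected all the mass spectra these steps require. Unless the inspection turns up bound peptide, her label should stand, and the late fraction can go into the next assay.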